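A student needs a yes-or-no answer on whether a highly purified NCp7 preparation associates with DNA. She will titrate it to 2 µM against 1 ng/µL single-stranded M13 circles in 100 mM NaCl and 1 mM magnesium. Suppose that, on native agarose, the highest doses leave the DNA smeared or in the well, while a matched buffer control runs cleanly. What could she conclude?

Binding is being inferred from the migration of a large, flexible chain. A partner that draws such a chain together can speed it up despite making it heavier. Near saturation, NCp7 does this to dilute circles in magnesium, so her intermediate lanes may well contain complexes running ahead of free DNA.

That effect misleads when an absence of retardation is taken for an absence of binding, or when retarded signal is used to measure affinity. She is doing neither. Her evidence is positive, and although it reflects aggregation, the aggregates form only when protein is added. Any complexes overlooked at lower doses would merely support the same answer.

She can make the ordinary comparison with the buffer lane and report that the preparation associates with DNA.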